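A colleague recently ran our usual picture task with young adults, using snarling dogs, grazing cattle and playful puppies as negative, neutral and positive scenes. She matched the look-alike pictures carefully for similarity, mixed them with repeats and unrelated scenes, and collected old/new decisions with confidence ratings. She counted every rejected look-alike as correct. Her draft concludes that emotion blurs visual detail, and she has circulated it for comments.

Rerun the task with "old," "similar" and "new" as the choices, and base the conclusion on "similar." At present, someone who spots that a cow has moved earns the same point as someone who never recalls the cattle picture. Neither the careful matching nor the confidence scale distinguishes them. Counting reports of resemblance separately could even put the emotional scenes on top.

Use scripted definitions of identical, resembling and completely new, and retain unrelated foils for each valence. The primary outcome should be each participant's P(similar | look-alike) − P(similar | foil), compared across valences by repeated-measures ANOVA. Give recognition as P(old | repeat) − P(old | foil). Include P(new | look-alike) − P(new | repeat) for continuity, although it will probably shrink considerably and should not be labeled accuracy.

Please also show where all the responses went, and have the pictures independently rated for arousal, since snarling dogs may be more arousing than puppies.

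Until then, the draft can say that neutral look-alikes were rejected more often. It cannot yet say that their originals were remembered more precisely.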